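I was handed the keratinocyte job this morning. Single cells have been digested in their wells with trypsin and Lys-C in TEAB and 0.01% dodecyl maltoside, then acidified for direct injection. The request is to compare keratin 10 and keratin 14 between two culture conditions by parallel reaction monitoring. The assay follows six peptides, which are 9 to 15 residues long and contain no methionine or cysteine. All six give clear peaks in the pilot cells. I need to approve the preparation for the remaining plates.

Does this bare mix cost us anything we need? It has no reductant, and that matters in discovery work, where peptides carrying cysteine stay linked or oxidize and drop out of the identifications. For that kind of job I would put about 1 mM DTT in the mix, rely on acidification in place of alkylation and search cysteine as unmodified. I would also test it against untreated wells, since it hasn't helped in every lab.

Here, though, the instrument watches only six peptides, and none has a cysteine. There are no thiols on them to protect, and recovering other peptides would add nothing to the readout. The pilot also shows that the digest releases our targets well enough to detect.

I'll approve the preparation as written. I'll spread both culture conditions across each plate, randomize the injections and include the usual blanks and pooled quality controls. Then I'll confirm retention times and fragment ratios, integrate the peaks and compare the conditions, keeping track of which culture each cell came from.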